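Rehydration scores are meant to show how much of a drink the body keeps. Subtracting urine from intake, however, leaves stool water on the credit side. Concentrated milk drinks can increase that loss, so their apparent advantage may disappear once stools are weighed.

Heating polyamine-coated nanotubes in oxygen is meant to weigh their coating by burning it off. The tubes probably burn too, although bare controls survive, and the coating is overestimated. Both methods name a combined quantity after just one of its parts.

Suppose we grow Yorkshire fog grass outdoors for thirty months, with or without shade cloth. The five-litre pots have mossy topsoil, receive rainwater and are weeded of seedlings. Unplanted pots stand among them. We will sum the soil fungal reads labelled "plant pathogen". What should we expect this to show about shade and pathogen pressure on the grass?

Here too, the measurement is more inclusive than its interpretation. Anything else it includes raises the estimate, possibly by different amounts in each treatment.

| Part | Drinks | Nanotubes | Pots |
|---|---|---|---|
| Total | Intake minus urine | Weight lost | Guild share |
| Target | Water retained | Polymer | Grass pathogens |
| Extra | Stool water | Probably tube carbon | Possibly moss parasites |

Expect the share to overstate grass pathogens if moss parasites are present. Shade could then seem harmful to the grass, or a real effect could be masked. The analogy cannot tell you which, and evidence from pots is thin.

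**What to learn:** a guild's response may be largely that of one taxon whose likely host is an overlooked plant. Removing seedlings does not exclude this, nor does finding none of that taxon in unplanted pots.

**What to do:** note moss cover, calculate each taxon's fraction of the shade difference, and check the main contributors' hosts. Refit without the dominant taxon and specialists on other plants, and report both results before explaining either.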